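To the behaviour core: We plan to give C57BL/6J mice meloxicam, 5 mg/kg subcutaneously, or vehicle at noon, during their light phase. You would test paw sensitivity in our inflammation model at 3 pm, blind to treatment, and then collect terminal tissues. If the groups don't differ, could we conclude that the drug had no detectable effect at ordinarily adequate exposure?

A short-lived drug can look ineffective simply because it has gone by the time of testing. That requires a long interval since the last intake. It arises with meloxicam in drinking water, since mice drink mostly at night and the half-life is about 2.3 hours.

Your mice, however, get a known dose three hours before testing, and that injection maintains estimated therapeutic levels for about six. The experiment ends well inside that window.

So yes, for this measure, bearing in mind that the therapeutic range comes from dogs and cats. Keep the single injection and the 3 pm test, and report the difference with its confidence interval.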